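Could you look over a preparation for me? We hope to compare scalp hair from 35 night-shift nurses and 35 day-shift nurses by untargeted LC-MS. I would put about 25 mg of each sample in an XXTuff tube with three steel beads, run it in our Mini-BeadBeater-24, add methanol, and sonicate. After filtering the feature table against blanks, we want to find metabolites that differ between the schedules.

Add a change of tube between the milling and the methanol. Extracting in the XXTuff tube raises the background, and your blank filter can then remove real metabolites that coincide with contaminants, including ones that differ between shifts. I would proceed this way.

1. Rinse the milling tubes three times with 1 mL of methanol, wash the beads three times each with water and isopropanol, and dry both.
2. Vacuum-dry the washed hair to constant mass, allowing about five hours. Cut it into roughly 1 cm pieces and mill it dry for about 30 seconds.
3. Move the powder, without beads, into a clean, tared Eppendorf tube and weigh it. This is the step that matters most. Don't scrape or rinse out the remainder.
4. Add 1 mL of methanol, sonicate on ice for one hour, and centrifuge. Dry the supernatant and redissolve it in 100 µL of 1:1 acetonitrile and water.
5. Filter against blanks taken through every step, including milling and a mock transfer.
6. Divide the intensities by each transferred mass, rather than the starting 25 mg, and compare the two groups of nurses.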